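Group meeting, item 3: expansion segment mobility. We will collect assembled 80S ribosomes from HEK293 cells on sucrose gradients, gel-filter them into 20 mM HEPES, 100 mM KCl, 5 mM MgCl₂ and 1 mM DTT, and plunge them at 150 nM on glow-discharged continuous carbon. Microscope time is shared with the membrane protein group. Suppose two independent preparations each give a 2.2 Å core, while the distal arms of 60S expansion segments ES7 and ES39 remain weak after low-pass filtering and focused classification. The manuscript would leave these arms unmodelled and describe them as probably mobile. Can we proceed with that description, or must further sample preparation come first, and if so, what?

Start with how little movement it takes to erase density. An RNA helix rises about 2.8 Å per base pair, so an arm of forty pairs reaches roughly 110 Å. Bending ten degrees at its base moves the tip about 20 Å, a whole helix width. With several hinges, the tip spreads through a volume much larger than itself, and filtering cannot gather that signal back. Such a helix also weighs only about 25 kDa, so focused classification has little to work with if its positions form a continuum.

Could the arms have been cut off instead? Exposed RNA is vulnerable to nucleases, but a single nick usually leaves a base-paired arm attached. Removal would have to affect most particles in both preparations. That is possible, but nothing stated suggests it, and intact arms of this length would be expected to look weak anyway.

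Next consider the buffer. At 150 nM, with about 7,000 nucleotides per ribosome, there is roughly 1 mM RNA phosphate. Gel filtration has already equilibrated the particles with 5 mM magnesium, so they will not run short of it. The carbon could catch or bend some arms, and gradients may remove partners that anchor them in cells. These possibilities would matter for a claim about motion inside cells, but this description concerns purified particles and is already qualified.

Finally, ask what more preparation would buy. The 2.2 Å cores rule out generally poor imaging or alignment, and their agreement makes a one-off accident unlikely. Crosslinking might trap a pose, but whether it did or not, you would write the same sentence after spending shared microscope time.

Proceed without further sample preparation. Leave the distal arms of ES7 and ES39 unmodelled and describe them as probably mobile. Mobility is very likely the explanation, and your wording fairly reflects that it is inferred.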